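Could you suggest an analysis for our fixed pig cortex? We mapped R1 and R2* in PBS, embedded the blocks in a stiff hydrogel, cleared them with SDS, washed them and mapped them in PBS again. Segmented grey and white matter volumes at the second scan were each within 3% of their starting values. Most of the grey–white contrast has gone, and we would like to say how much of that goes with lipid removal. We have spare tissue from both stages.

You can compare your two PBS scans directly. That comparison becomes misleading when cleared tissue swells, sometimes to three times its volume, because the added water dilutes whatever still produces contrast. Such blocks need a further scan after shrinking in 47.5% thiodiethanol. Your grey and white matter both kept their volumes, so your scans already match in size as well as buffer.

1. Draw corresponding grey and white matter regions on both sets of maps, avoiding voxels that straddle the boundary.
2. Calculate C = R(white) − R(grey) at each stage, treating R1 and R2* separately.
3. Report the fraction lost, 1 − C(after)/C(before), with its spread across blocks.
4. Stain the spare tissue for lipid. White matter clears slowest, so look there for any that remains.
5. Compare iron in the cleared and uncleared spares, since clearing can remove it and thereby lower R2* in particular.

Describe the result as the contrast removed by clearing. If the lipid is gone and the iron is retained, lipid removal is a reasonable main explanation.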